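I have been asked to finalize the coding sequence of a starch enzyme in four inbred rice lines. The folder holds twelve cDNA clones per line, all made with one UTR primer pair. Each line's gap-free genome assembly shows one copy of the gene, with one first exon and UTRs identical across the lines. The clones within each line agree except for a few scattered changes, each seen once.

Copying out one clone in a hurry could put a polymerase error in the record, so I need a consensus. Can I trust the majority? It can mislead when duplicated first exons have different 5′ UTRs and the forward primer favors one transcript. That possibility would call for a second forward primer. These assemblies, however, show a single first exon and conserved UTRs, so there is no competing copy. One pair is enough. I will align the clones, take each line's consensus, check it against that line's assembly and report it.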